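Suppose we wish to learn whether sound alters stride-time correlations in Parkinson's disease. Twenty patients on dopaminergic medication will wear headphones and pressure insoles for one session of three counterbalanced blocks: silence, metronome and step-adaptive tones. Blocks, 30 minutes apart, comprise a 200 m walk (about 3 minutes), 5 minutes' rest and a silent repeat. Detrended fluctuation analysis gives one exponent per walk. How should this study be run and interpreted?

Each block takes about 11 minutes, so with two breaks the session lasts roughly an hour and a half. Could fatigue or fading medication pass for an effect of sound? Six three-minute walks with rests are a modest load, although levodopa could wane in some patients over that time. To create a false sound effect, however, that decline would have to fall mainly on one condition. Counterbalancing puts each condition early, middle and late about equally often, so any drift mostly adds scatter, and the comparison stands.

Run the study as planned, starting at a consistent time after dosing and assigning three or four patients to each of the six orders. Extract one foot's stride times, trim the start and stop, and use the same box sizes throughout. Roughly 150 strides give a noisy individual exponent, so base conclusions on within-patient differences averaged across the group.

A lower exponent than in silence means that the sound weakens stride-to-stride persistence, a higher one means that it strengthens it, and a difference remaining in the silent repeat indicates short-term carryover.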